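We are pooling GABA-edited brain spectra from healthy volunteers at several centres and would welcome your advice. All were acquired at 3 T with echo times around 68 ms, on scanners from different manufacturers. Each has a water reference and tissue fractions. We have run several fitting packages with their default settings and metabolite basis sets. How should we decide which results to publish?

The customary choice is the package with the least residual, but that can favour the poorest measurement. Macromolecules make up roughly half the edited peak. Lacking a term for them, a package may smear GABA across that peak and an unrelated one at 3.2 ppm, matching the spectrum beautifully while following individual differences less faithfully.

Most importantly, superimpose mean data, components, baseline and residual for each manufacturer, looking especially closely at Siemens. Favour fits that leave 3.2 ppm uncovered and have no baseline hump at 3.0 ppm, however untidy their residuals.

If you can rerun them, use a stiff baseline and include a 3.0 ppm Gaussian (two protons, 14 Hz full width at half height). Publish its sum with GABA, after inspecting the widths again.

Next, exploit grey matter's higher GABA content. Take water-referenced values without tissue correction and, within each method, multiply by the global median divided by the site median. Remove bivariate outliers, calculate Spearman's correlation with grey matter fraction, and bootstrap participants to identify any clearly weaker method. This tests accuracy only indirectly, so lean on the overlays if numbers are small or tissue fractions similar.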